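A biochemist would naturally assume that a protein freshly made in cell lysate starts out unmodified. Yet the lysate's enzymes can add phosphates. In a subsequent degradation assay, the protein reaches a heavily phosphorylated, protected state sooner, and seems more stable than it should.

A crystallographer similarly expects a kinase to mark only the chosen site on a fused peptide. It probably can mark the connecting linker as well, which may bind in the peptide's place and be modeled as the peptide. In each case, the tool has more chemistry available than its user intended.

**Exercise**

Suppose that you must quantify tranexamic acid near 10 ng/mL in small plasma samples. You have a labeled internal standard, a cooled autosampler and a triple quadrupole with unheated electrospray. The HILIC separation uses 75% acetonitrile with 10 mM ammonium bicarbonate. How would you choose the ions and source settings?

**Solution**

Detection begins with a reaction, and reactions can add more than the intended piece, leaving less of the predicted product. The source corresponds to the enzymes, the drug to their substrate, and acetonitrile to the stray phosphate. Selecting [M+H]⁺ automatically would capture a minority of the ions and make the target seem unreachable.

Under these conditions, raising nebulizing gas or LC flow drives the drug further into [M+ACN+H]⁺, sometimes erasing [M+H]⁺ as total signal climbs. Phosphates can be removed enzymatically, but this addition may survive maximum drying. Measuring it instead can lower the quantification limit about sixfold.

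Begin with on-column scans at 0.1 mL/min, with 1.5 L/min of nebulizing gas and strong drying. If the adduct dominates, use 199.3 → 95.1, which is more selective than simple solvent loss. Fix the settings, calibrate against the internal standard's adduct, and require accuracy within ±20% and a CV of at most 20% at 10 ng/mL.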